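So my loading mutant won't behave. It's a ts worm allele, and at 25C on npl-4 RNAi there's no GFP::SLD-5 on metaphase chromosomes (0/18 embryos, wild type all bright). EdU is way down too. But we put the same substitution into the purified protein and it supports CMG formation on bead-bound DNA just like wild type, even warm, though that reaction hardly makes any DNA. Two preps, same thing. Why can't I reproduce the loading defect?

There may be no loading defect to reproduce. My best bet is that the mutant builds CMG but can't activate it, which fits normal assembly with little synthesis on beads and the low EdU. Your worm assay scores CMG that survives through S phase into mitosis, and failed activation can remove that signal even under npl-4 RNAi. Inactive CMG may be less stable, though that's unproven. Simple stalling fits less well, since that should leave some SLD-5 on chromosomes.

The quickest test is to film GFP::SLD-5, ideally with mCherry::histone, at 25°C without npl-4 RNAi. Follow the female pronucleus every 10 seconds or so from the end of meiosis II. Either defect delays decondensation, but SLD-5 persists on the condensed chromosomes if activation fails and is absent if assembly fails, as with cdc-45 RNAi. Back that up with an embryo GFP pulldown blotted for CDC-45 and MCMs.

If SLD-5 persists, compare unwinding or RPA recruitment on your beads, where inactive CMG should give little of either. If the wild-type reaction also makes little DNA, first check RPA, polymerases and nucleotides. If unwinding is normal, compare products on alkaline gels and CMG retention during a chase.

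If recruitment is absent, the protein may be degraded or excluded from nuclei at 25°C, so check its level and location in embryos. Alternatively, excess protein and a long incubation may be hiding a real defect on the beads. Titrate both versions down in threefold steps, take early time points, and prewarm them alone for 15 to 30 minutes, since binding partners can stabilise a ts protein. I wouldn't make a third prep.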